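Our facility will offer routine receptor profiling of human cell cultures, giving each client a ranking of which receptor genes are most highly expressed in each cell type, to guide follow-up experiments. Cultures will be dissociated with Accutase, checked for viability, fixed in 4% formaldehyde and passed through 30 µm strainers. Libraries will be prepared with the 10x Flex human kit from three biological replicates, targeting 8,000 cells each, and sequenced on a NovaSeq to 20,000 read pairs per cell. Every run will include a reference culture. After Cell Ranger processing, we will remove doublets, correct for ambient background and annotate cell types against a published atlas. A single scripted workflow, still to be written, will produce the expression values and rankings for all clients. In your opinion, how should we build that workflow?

Ranking receptors within a cell type requires counts from different genes to share a common scale, so the workflow has to start from what a Flex count represents. The assay counts probe pairs that have hybridised to fixed RNA and been ligated.

Several familiar concerns are modest here. Accutase can cleave surface receptors, but the measurement is of RNA, and prompt fixation limits transcriptional responses to dissociation. Doublets and ambient background are already addressed. A depth of 20,000 read pairs leaves scarce transcripts undetected in many individual cells, but pooling within each cell type should recover the abundant receptors of interest. Atlas labels may fit cultured cells imperfectly, although that would mainly affect naming.

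Probe behaviour matters more. Most genes have about three probe pairs, but the number varies, and each pair has its own efficiency, depending on sequence, accessibility after fixation and the isoforms it recognises. Some receptor genes are not covered at all. A less abundant transcript with efficient probes can therefore outrank a more abundant one. This bias would repeat across replicates and in the reference culture, so every quality check could pass while clients received consistently misordered lists. Library-size normalisation leaves it intact, gene-length correction is inappropriate, and dividing by probe number addresses only part of it. Comparisons of the same gene between cell types are much safer, because its efficiency largely cancels.

Misordering is very likely among receptors within a few-fold of each other, though its full extent is uncertain. The workflow should sum counts by cell type and replicate, with two precautions. First, it should report each receptor's relative expression across cell types by default, marking uncovered genes as unmeasured. Second, it should issue rankings between genes only after applying gene-specific corrections derived from matched bulk RNA sequencing of several cultures and checked on separate cultures, presenting broad tiers and leaving uncalibrated receptors unranked.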